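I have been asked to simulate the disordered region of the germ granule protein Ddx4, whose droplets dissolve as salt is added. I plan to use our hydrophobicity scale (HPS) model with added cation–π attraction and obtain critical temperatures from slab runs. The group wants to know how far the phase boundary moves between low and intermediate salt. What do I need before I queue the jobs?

The whole salt response would rest on the Coulomb term. For full-length FUS in this model, deleting that term leaves the critical temperature (Tc) statistically unchanged and doubling it does little, although real FUS droplets dissolve at intermediate salt. FUS needs the term multiplied by four for its low-salt reference, which raises Tc about 4%.

That insensitivity is unproven for Ddx4, so I'll first run replicate slabs with the term on and off. If deletion clearly lowers Tc, I'll keep the standard weight. If nothing changes, I'll start with four times the prefactor at the same screening length.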